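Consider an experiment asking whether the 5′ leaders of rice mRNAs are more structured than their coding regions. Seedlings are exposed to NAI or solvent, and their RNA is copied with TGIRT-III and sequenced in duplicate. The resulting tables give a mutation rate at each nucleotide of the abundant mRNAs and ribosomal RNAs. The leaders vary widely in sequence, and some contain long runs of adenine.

Base composition can masquerade as structure in this comparison. Although adenine is usually a strong SHAPE responder, it may be the weakest when TGIRT-III reads NAI adducts as mutations. Pooled normalization then makes A-rich leaders appear too structured. This expectation rests on limited evidence, and the size of the deficit must be measured locally.

Retain positions with at least 1,000 reads in both libraries. Before normalizing, plot cumulative distributions of treated and control rates for each base. Define the increase as treated rate minus control rate, and calculate for each replicate:

R = mean increase at A / mean increase at C, G and U.

An R well below one that persists at accessible, unpaired ribosomal positions points to the assay. Where adenine still separates paired from unpaired sites, consider scaling each base separately. Otherwise, omit its folding constraints. These remedies are unvalidated, so retain one only if agreement with the known ribosomal structure improves.

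Compare leaders and coding regions in 50-nucleotide windows, then repeat without adenines, because averaging preserves composition bias.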